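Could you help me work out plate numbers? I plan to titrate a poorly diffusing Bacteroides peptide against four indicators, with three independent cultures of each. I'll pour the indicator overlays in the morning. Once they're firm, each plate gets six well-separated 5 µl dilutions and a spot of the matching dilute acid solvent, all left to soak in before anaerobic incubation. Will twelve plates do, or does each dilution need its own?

The usual concern is inhibition by the acid, but your solvent spot will reveal that. Sharing plates depends instead on whether neighbouring surface deposits stay separate, since flowing liquid can relocate material that hasn't penetrated its support. When top agar is poured over producer footprints, it apparently drags some of these peptides into streaks and remote patches, obscuring their source.

That takes a flow after the peptide is in place. Your agar is solid before the peptide arrives, and nothing is poured afterwards, so twelve plates will do. Use one per culture, read the lowest concentration that clears its own spot, and compare the three endpoints for each indicator.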